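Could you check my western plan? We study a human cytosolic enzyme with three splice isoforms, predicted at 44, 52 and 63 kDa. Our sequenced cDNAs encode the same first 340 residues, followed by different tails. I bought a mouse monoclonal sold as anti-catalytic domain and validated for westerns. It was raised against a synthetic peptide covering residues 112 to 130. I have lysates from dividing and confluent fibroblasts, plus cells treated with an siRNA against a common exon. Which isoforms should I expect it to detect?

Most people would read the label, note that all three isoforms have the catalytic domain, and expect the antibody to recognize all three. Here that is right.

That reasoning fails when the immunogen extends past the named domain into alternatively spliced sequence. A monoclonal may then bind a stretch that only some isoforms carry, which is why predictions should rest on comparing each protein with the entire immunogen. Your message already settles the comparison. Residues 112 to 130 are the whole immunogen, and they lie well inside the 340 residues your proteins share. You have no need for a tagged isoform panel or epitope mapping, so run the blot as usual.

1. Measure the protein in each lysate, and heat equal amounts in reducing sample buffer. About 20 micrograms per lane is a reasonable start.
2. Run the dividing, confluent and siRNA-treated samples beside a ladder on a 10% gel, which should separate these sizes. Include a matched control for the knockdown.
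3. Transfer the proteins, and record a total-protein stain to check loading.
4. Block the membrane and incubate it with the monoclonal at the recommended dilution. Wash, add an anti-mouse secondary, wash again, and image without saturating the bands.
5. Look for bands near 44, 52 and 63 kDa, allowing for modest differences between predicted and apparent size.
6. Check that each candidate band weakens in the knockdown lane, since your siRNA targets all three transcripts.
7. Normalize the specific bands to total protein, and compare the growth conditions across independent cultures.

If one band is missing, the ordinary reading applies: that isoform is probably absent or below the detection limit in that lysate.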